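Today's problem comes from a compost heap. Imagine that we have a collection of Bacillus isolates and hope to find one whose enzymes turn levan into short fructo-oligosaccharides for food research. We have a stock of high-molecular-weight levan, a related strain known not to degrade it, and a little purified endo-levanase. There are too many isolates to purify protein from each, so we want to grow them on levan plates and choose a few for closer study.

Look for agar that has become either cloudier or clearer. Partial digestion can increase the turbidity of levan agar, so picking only clear halos could lose the very isolates you want.

First, dialyse the levan to remove small sugars, and add it to LB agar at 5 g/L. Spot 5 µL of each overnight culture, including the non-degrading strain. Add a separate spot of about 20 µg of purified enzyme in 5 µL. Leave the plates overnight at room temperature, then record turbid and clear zones separately. Both count as candidates.

Next, cut small plugs beneath the growth, inside each zone, at its edge and far away, and sample the controls too. Melt the plugs at 100°C. Put 0.5 µL of each on a silica thin-layer plate, with levan, fructose, sucrose, 1-kestose and nystose as standards. In a fume hood, develop the plate twice in chloroform, methanol and water at 90:65:15 by volume. Dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat it at 120°C for 10 minutes.

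Now read the lanes. Uncut levan does not move. A series of oligosaccharide spots, absent from the distant and negative-control agar, points to internal cleavage. Fructose alone suggests an enzyme working from the chain ends, although prolonged endo-digestion also builds up fructose and disaccharide. Settle uncertain cases with a time course in liquid, and compare your finalists by initial reducing-sugar release, because halo clarity is a poor guide to activity.

Finally, be aware that this picture rests on a single enzyme and a single levan. Your isolates may secrete their enzymes, make exo-acting ones or need longer to grow, and any of these could alter the appearance. Take a pilot plate through the chromatography before screening the whole collection.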